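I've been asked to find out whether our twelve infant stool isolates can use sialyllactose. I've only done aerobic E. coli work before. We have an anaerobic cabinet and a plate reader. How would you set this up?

I'd compare growth in 96-well plates on sialyllactose, lactose and no added sugar. Test 3′- and 6′-sialyllactose separately, since strains can differ.

Identify the isolates first if possible. Use homemade glucose-free MRS with 0.05% cysteine for bifidobacteria and lactobacilli, or sugar-free YCFA for a mixed collection. Ordinary MRS powder contains glucose. Filter sterilise neutral sugar stocks and use 0.5% final. Leave media and plastics in the cabinet for 24 to 48 hours, and check its oxygen indicator.

Grow precultures for 24 to 48 hours, wash twice in reduced sugar-free medium, and inoculate 200 µL wells to OD600 0.02 to 0.05. Run triplicates on three separate days, with uninoculated blanks and B. infantis ATCC 15697 as a positive control. Fill the edge wells with water to limit evaporation.

Incubate at 37 °C for 48 to 72 hours, mixing and reading every 30 minutes if the reader is inside the cabinet. Otherwise, remove a separate plate for each time point. Handle unidentified isolates at containment level 2.

Reproducible growth about 0.2 OD above the no-sugar wells is a reasonable positive. Freeze supernatants, including negatives, for TLC or HPAEC to check consumption, because some strains release the sialic acid and eat only the lactose.

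A negative needs growth on lactose or glucose, but even then the medium can hide oligosaccharide use, as with Clostridium perfringens on 2′-fucosyllactose. Whether this happens with sialyllactose is uncertain, so retest negatives with the same controls in a second medium, such as yeast-Casitone (YCFA without its fatty acids). Record "use not detected" if the sugar stays intact in both.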